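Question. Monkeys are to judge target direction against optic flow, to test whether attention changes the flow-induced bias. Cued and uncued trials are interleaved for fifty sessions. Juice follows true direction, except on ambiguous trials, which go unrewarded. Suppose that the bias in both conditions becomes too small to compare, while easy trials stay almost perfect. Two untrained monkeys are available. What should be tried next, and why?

Model answer. Lost motivation is unlikely, given the performance on easy trials. The important feature is that the effect being measured lowers the subject's income. With enough repetitions, a learner finds a response rule that recovers the loss, and the measurement then reflects that rule as well as the effect.

Here, flow pushes errors to one side, so an opposing criterion for each flow direction earns more juice. Both biases shrink, and attention could wrongly be declared irrelevant. Withholding reward on ambiguous trials does not help, and neither would rewarding them always or at random, because the remaining errors are still unbalanced.

The next attempt should place the reward boundary at each animal's own perceptual bias. Use the untrained monkeys, since compensation already learned would be mistaken for perception. Train them to unbiased performance without flow, and keep those neutral trials interleaved. Fit all conditions together, with a perceptual shift for each combination of flow and cue, none for neutral trials, and a single decision bias. Start from informative priors, initially from other subjects' early sessions, and update trial by trial. Score each choice against the current perceptual shift alone, so that reporting what is seen pays best and side preferences remain costly.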